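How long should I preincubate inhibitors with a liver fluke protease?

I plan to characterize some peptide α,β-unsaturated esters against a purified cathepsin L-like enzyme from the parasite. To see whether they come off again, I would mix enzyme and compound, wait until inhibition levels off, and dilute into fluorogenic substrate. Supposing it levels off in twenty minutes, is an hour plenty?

The plateau tells you when activity is suppressed, which leaves open how long the suppression would last. With human cathepsin L, certain esters of this kind inhibit within half an hour and release much of the activity when diluted at 1 hour, but hardly any at 12 hours. Your fluke enzyme might do likewise.

Check that enzyme and compounds survive overnight, then start with preincubations of 1 and 12 hours. Give each its own vehicle control, plus known reversible and irreversible inhibitors. Dilute 100-fold into substrate at about five times Km and watch for traces that bend upward. Recovery is the final steady rate divided by the rate of the vehicle sample of the same age.

If recovery drops, put the 12-hour sample through prolonged dialysis and mass spectrometry. A reversible aldehyde gives that same drop with the human enzyme, so an irreversible label requires both continued inactivity and a persistent adduct. Report both recoveries with their times, and call an ester reversible over that period only if plenty of activity returns equally at both.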